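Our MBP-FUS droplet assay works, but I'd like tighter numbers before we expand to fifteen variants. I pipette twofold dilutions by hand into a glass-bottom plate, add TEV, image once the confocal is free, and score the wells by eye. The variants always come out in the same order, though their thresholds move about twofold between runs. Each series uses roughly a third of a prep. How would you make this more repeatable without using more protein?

I'd first fix the time between adding TEV and reading the plate. Cleavage, droplet growth and settling all continue while you wait for the confocal, which could shift every threshold while preserving the order. Choose one interval, long enough for your slowest variant, and check on a gel that cleavage is complete by then. Use single-use aliquots from one TEV batch, and hold temperature and final salt constant.

Your twofold scatter is also just one dilution step, so the assay may already be as repeatable as its spacing allows. Since you know roughly where the thresholds lie, use six concentrations about 1.3-fold apart around each one. Dropping the highest wells should pay for this, as the top two contain three quarters of the protein in a twofold series. For new variants, bracket first with three widely spaced wells. Spin each stock, remeasure its A280, and make each well directly, pipetting at least 2 µL. About 20 µL is enough in a sealed, passivated 384-well plate.

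Then replace scoring by eye with a fixed Fiji macro. Take four or five fields per well at the same height and settings, plot droplet area fraction against concentration, and define the threshold as where it crosses a preset cutoff. If you can't book the confocal reliably, a widefield at the right time is the better choice, or use turbidity at 400 nm.

For a continuous number from even fewer samples, cleave 30 µL at two to three times the threshold, spin at assay temperature, and measure the FUS left in the supernatant. Use gel densitometry against standards, because MBP and TEV contribute to A280.

Before expanding, run wild type on three separate days. Add your weakest variant to one plate and reimage it at one, two and four hours and the next morning to choose your interval. Weakly interacting constructs can stay clear for around 12 hours after cleavage, probably because they nucleate slowly, so an early read can overestimate their thresholds. If the thresholds hold steady, 60 minutes is fine. If they keep falling, read all variants once they level off, checking that late objects are still round droplets. Then include the same wild-type batch on every plate and report variants relative to it. If only new preps disagree, check A260/A280 for nucleic acid carryover.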